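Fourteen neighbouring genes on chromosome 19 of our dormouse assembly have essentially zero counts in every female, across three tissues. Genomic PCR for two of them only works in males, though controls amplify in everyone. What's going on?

My best bet is that this block is Y chromosome sequence, wrongly joined to chromosome 19 in the assembly. Silencing could explain the zero counts, but the male-only genomic PCR suggests that females lack the DNA altogether.

First check that the assembled animal was male, then search the fourteen proteins against mouse, human and squirrel. Hits to genes such as Ddx3y, Uty, Usp9y, Kdm5d or Zfy would strongly support Y origin. Hits to their X counterparts count too, because Y copies are often annotated under those names.

The best test is whole-genome depth from a few animals of each sex. Around 5 to 10x is enough, normalised to each animal's autosomal depth and plotted in 10 to 50 kb windows with repeats masked and mapping quality of at least 30. Single-copy Y sequence should give half the autosomal depth in males and much less in females. Treat female depth below about 30% of male depth as candidate Y. Mismapped X or repeat reads can push true Y above that, so check doubtful stretches by PCR. Where the depth changes, look for assembly gaps, a lack of spanning long reads and a break in Hi-C contacts. If the whole scaffold is male-specific, it may simply be a mislabelled Y.

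If long reads and Hi-C firmly support the joins, consider a real Y-autosome fusion or translocation. That is much less likely, and I would want junction PCR and FISH on male chromosomes before claiming it. An ordinary autosomal deletion is only plausible if you sampled a few related animals, or took the sexes from different populations. Running your PCRs on about ten unrelated animals per sex tests that, and is also the cheap fallback if sequencing isn't available.

If it is a misjoin, break the scaffold, label the block as Y-linked and update the annotation. Keep it in the reference, or its reads may map to the X copies and create false male bias. Report the fourteen genes separately from sex-biased autosomal expression, and hold on to the primers, since with your control they should make a useful sexing assay.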